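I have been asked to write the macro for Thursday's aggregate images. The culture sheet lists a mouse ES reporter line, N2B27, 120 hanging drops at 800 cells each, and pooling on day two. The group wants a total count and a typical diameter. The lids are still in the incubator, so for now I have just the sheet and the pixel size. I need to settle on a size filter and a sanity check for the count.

My instinct is to expect 120 similar objects, but that comes from serum/LIF drops or N2B27 in U-bottomed wells. Hanging in N2B27, these cells usually make several aggregates of assorted sizes. Tuning my filter to return 120 would discard real ones and inflate the diameter. There is too little evidence to guess the multiplier, so I'll photograph about ten drops before anyone pools them. My check becomes 120 × mean aggregates per drop × fraction recovered. I'll set the cutoff below the smallest real aggregate and report the entire distribution.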